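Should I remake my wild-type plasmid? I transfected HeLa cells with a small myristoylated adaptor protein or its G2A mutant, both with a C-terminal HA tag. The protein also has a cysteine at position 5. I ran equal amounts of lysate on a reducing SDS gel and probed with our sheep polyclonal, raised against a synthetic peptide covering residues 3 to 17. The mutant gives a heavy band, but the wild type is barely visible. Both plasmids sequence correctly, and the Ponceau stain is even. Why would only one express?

Probe for HA before you clone anything, because both may be expressing well. Sera made against unmodified N-terminal peptides can be almost unable to detect the myristoylated protein. Your faint band might be just the few molecules that escaped modification.

It feels as though a polyclonal should cope, particularly with an unfolded protein and an immunogen that skips Gly2. However, the response to a peptide can focus on a single epitope, which an adjacent lipid might cover or press against the membrane. That explanation is unproven, and the evidence is too slim to say how common the problem is. Here is how to test your serum.

First, obtain modified and unmodified standards. Your two constructs are a start, although the identical sequence made with and without N-myristoyltransferase is cleaner.

Second, establish that the lipid is really there, through labeling with tritiated myristate or an intact mass that is 210 Da higher.

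Third, run a dilution series of each standard and probe with both the sheep serum and anti-HA. For purified standards, a protein stain can replace HA. Plenty of HA with little serum signal indicates masking.

Fourth, include a Cys5 mutant and a double mutant with G2A. That cysteine may be palmitoylated, and losing Gly2 usually prevents this too. Comparing all four constructs helps separate myristate, palmitate and the substitution itself.

Fifth, take bands in the linear range and calculate serum signal over HA signal, relative to the same ratio for the unmodified standard. This gives r for fully myristoylated protein and R for your sample.

With r around one, the serum is suitable for total protein. With r around zero, use HA for the total and the serum for unmyristoylated protein. You can estimate the unmodified fraction as (R − r)/(1 − r), provided known mixtures confirm that the signals add linearly.

If HA is also missing, you cannot credit myristoylation, and it is time to troubleshoot expression.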